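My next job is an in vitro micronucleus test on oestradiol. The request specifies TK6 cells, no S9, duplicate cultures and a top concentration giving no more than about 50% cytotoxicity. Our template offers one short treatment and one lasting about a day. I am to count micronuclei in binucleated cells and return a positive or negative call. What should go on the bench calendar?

The template alone would lead me to the wrong call. Oestradiol doesn't raise micronuclei in this line after 4 or 23 hours, but it does after 48 hours, starting at 40 µM. The main thing to schedule is therefore a two-day treatment.

On Monday I will count exponentially growing cells and set up the 4-hour, 23-hour and 48-hour arms, each with vehicle and positive controls. The long arm will include 40, 50 and 60 µM. I have no need to shift its range downwards, because going from 23 to 48 hours costs little extra cytotoxicity, and staying below 40 µM could lose the response. I will also seed a matching set for cell counts, which never receives cytochalasin B.

The short arm gets washed that afternoon and the 23-hour arm on Tuesday. Each goes into fresh medium containing 4.5 µg/ml cytochalasin B and is harvested 23 hours later.

On Wednesday, at 48 hours, I will wash the long arm and give it the same 23-hour block. That puts its harvest on Thursday.

From the counting set I will calculate population doublings as log2(final cell number/initial cell number), allowing for any dilution. Dividing treated doublings by vehicle doublings and multiplying by 100 gives relative population doubling. I will score concentrations that stay above about 50%, using coded slides and comparing each arm with its own vehicle.

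Should I change the template for everyone? No. It remains to be shown that other oestrogens or other compounds that slow the cycle act like this, and I can't say how often a long arm would give misleading positives. Another compound would need its own reason, such as a positive after long exposure in a different line.

For this request, I am booking the hood through Thursday and making no negative call without the 48-hour slides.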